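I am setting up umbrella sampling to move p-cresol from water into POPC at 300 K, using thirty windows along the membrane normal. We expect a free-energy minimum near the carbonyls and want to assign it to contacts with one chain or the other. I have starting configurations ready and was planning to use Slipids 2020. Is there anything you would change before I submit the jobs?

Taking the release with the best headgroup order is customary, but this one levels the POPC esters and distorts upper sn-1 order without altering the area. That could misassign your minimum. Start from the original, and first run both versions without cresol. Require the sn-1 ester to lie nearer the midplane than sn-2, beyond block-averaged error. Compare each chain's S = ⟨3cos²θ − 1⟩/2 with NMR, where θ is the C–H angle to the normal, flagging hydrogen pairs differing by over 0.02 at sn-1 C2 or C3. Effects on free energies are uncertain, so repeat the windows around the minimum with both.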